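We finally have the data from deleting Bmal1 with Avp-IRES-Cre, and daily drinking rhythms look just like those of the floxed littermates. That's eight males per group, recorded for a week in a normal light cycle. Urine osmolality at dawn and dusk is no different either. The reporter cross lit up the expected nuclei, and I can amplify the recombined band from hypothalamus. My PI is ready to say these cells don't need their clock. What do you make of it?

I think that conclusion is premature, mainly because a light cycle can drive a normal drinking rhythm even when the clock is impaired. Losing Bmal1 in AVP neurons can lengthen the free-running period and active phase, with the clearest defects in constant darkness. So far, you've shown no obvious defect in entrained, freely drinking males.

I'd put the same mice into constant darkness for two to three weeks, recording drinking and ideally activity, and compare period, rhythm strength and length of the active phase. Eight per group should reveal a substantial change. Afterward, re-entrain them and try a six-hour advance, since a weakened clock often shifts faster.

The other real possibility is incomplete deletion, since one copy of a knock-in Cre can leave BMAL1 in place and rhythms intact. The reporter is a separate, often easier target for Cre, and a recombined band could come from a minority of cells. Stain for BMAL1 and count the AVP neurons retaining it in the suprachiasmatic, paraventricular and supraoptic nuclei separately, with controls collected at the same time. Identify cells by the reporter if you can, because suprachiasmatic Avp is clock controlled and may fade in the knockout. Stain a few spare mice now if you have them.

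If many retain BMAL1, move to flox/null animals. A second Cre copy can also complete deletion, though that doesn't hold everywhere, so you'd need to stain again. It's my second choice here because this knock-in can itself lower AVP, and I'd use it only if Cre/Cre mice without the floxed allele have normal AVP, water balance and rhythms.

Your readouts could also miss a modest effect. Two spot urine samples are noisy, and free access to water asks little of the system. Reanalyze your existing records for the last two hours of darkness, when suprachiasmatic AVP neurons drive anticipatory drinking. If water balance is the real interest, measure urine concentration and copeptin after an approved 12-hour deprivation at two opposite phases. Include Cre-only controls with the same number of Cre copies as your knockouts.

If BMAL1 is gone from most cells and the mice still look normal in darkness and under challenge, your PI has a good case that these cells don't need it for those outputs.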